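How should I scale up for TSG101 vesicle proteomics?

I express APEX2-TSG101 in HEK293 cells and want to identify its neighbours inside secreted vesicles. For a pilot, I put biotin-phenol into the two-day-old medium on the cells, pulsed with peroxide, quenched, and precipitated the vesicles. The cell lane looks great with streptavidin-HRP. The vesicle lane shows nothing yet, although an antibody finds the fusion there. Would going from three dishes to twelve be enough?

Change the order before you add dishes: make the vesicle pellet first, then label it intact. Reagents added to the culture can biotinylate cells while leaving fusion-containing vesicles undetectably labelled, so twelve dishes may just give you more unlabelled vesicles. Their dilution in medium is the favoured explanation, but cells and medium might also use up peroxide or quench radicals.

1. Grow the cells for about 48 hours with vesicle-depleted serum. Harvest the medium before it sees any labelling reagent, and do the cell reaction separately.
2. Spin for 10 minutes at 300 × g, then 20 minutes at 2,000 × g. Skip any 10,000 × g spin if you want larger vesicles too.
3. Reduce the volume about tenfold by ultrafiltration, then bring the vesicles down with your precipitation polymer.
4. Handle the unlysed pellet as you would a monolayer, changing solutions very gently. Use 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute.
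5. Stop the reaction and wash using 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA with the same additives.
6. Run about 25 µg per lane and probe with streptavidin-HRP. You need a smear clearly above a no-peroxide pellet.
7. Capture on streptavidin beads for mass spectrometry, looking for a strong eluate and a faint flow-through. Pull down an unlabelled pellet too, since polymer brings contaminants along.

Also confirm that the preparation has the fusion, Alix and CD81 but no calnexin. If the fusion is scarce, look for pellet loss, and then consider more dishes.

Your hits will be candidates for co-packaging, since a labelling radius near 20 nm spans too much of a small vesicle to imply binding. The support for this procedure is qualitative and sets no minimum vesicle concentration, so let your own control blot decide when you have enough.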